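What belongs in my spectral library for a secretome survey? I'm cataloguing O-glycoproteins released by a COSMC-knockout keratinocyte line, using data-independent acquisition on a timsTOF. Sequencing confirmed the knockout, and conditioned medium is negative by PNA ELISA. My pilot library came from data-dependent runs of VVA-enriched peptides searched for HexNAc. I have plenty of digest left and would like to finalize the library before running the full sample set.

The detail that matters is that your edit is in COSMC. That gene encodes the chaperone for core 1 synthase, and the synthase's own gene, C1GALT1, is still there. Low levels of core 1 can remain visible to MS in PNA-negative material. A library-based analysis only extracts what the library contains, so yours would report pure Tn regardless.

1. Decide whether mostly Tn is acceptable. For a catalogue it probably is. If the work depends on having no core 1, target C1GALT1 and confirm the resulting glycans.

2. Enrich some spare digest with Jacalin, which captures Tn and core 1 peptides. VVA can leave the latter behind, and no software can recover them afterward.

3. Rebuild the library with two variable Ser/Thr modifications: Hex1HexNAc1 at +365.1322 Da and HexNAc at +203.0794 Da. This is the essential fix. Let a peptide carry any mixture, with as many glycans as it has candidate sites.

4. Unless you removed sialic acids, screen the fragment spectra for m/z 274.092 and 292.103. Either signal calls for sialylated entries, at +291.0954 Da for each NeuAc.

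5. Vet new entries in the data-dependent runs. Each core 1 puts the precursor 162.0528 Da beyond the all-Tn version and should give m/z 366.140. N-glycans also produce that ion, so it is insufficient alone. Send an aliquot for electron-transfer fragmentation where sites matter, because galactosylated core 3 has the same composition as core 1 and Tn on separate residues. Otherwise, label localization ambiguous.

6. Look through unmatched features for further hexose steps, and do the same with intact spectra if you purify any individual protein. Differences in ionization mean that signal ratios give only rough glycoform proportions.

The supporting observations are sparse, and other groups do not all agree. Use the Jacalin pilot to check your keratinocytes before committing the remaining samples.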